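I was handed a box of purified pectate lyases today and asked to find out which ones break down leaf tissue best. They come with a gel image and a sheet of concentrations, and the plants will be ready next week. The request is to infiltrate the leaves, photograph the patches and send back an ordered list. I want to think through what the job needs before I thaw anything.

A soft patch forms when the enzyme cuts pectin between cells, working in the liquid I pushed in with it. My scores will therefore depend on that liquid's pH. If I use one buffer throughout, an enzyme capable of macerating within hours could look idle for days. Transient expression would only let the leaf pick the pH.

So I need activity curves first. I'll track absorbance at 235 nm on polygalacturonate with calcium, from pH 3.8 to 10, overlapping acetate, MES, Tris and glycine. Then I'll dialyze each protein at its peak, or as close as it tolerates, and recheck activity. I can't use phosphate, since it precipitates calcium.

I'll match calcium and infiltrate at 0.3 mg/mL. Acid or alkali might hurt the leaf unaided, so each sample gets its own final dialysate next to it, plus an inactivated sample. I'll note softening and dry necrosis separately, at five hours and daily for a week.

The evidence behind this is slim, so I'll run a shared buffer too and see what changes. My list will give a pH beside every name.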